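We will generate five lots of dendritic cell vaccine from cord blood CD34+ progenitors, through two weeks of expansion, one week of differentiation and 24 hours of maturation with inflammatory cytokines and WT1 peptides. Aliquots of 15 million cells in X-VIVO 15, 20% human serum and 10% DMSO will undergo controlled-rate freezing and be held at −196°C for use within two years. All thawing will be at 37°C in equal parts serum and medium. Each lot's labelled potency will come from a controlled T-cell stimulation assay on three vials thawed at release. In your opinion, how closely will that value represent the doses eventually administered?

A release value represents later doses when the tested vials have undergone the same damaging steps as the administered ones. For frozen dendritic cells, most injury occurs during freezing and thawing, through ice formation, osmotic stress and DMSO exposure. Here the release vials come from the same lot, are frozen in the same formulation and are thawed by the same method, so those effects are already included in the measurement.

The main remaining difference is up to two years of storage. For this to make the label misleading, cells would have to deteriorate appreciably while frozen. At −196°C they are far below the glass transition, at roughly −130°C, and diffusion and enzymatic activity have effectively stopped. Background radiation is negligible over such a period. There is consequently little opportunity for cells to die, lose costimulatory molecules or release their loaded peptides, and a vial stored for two years should behave much like one stored for two weeks.

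Transient warming when racks are lifted could affect later doses without affecting the release vials. Meaningful damage, however, generally requires prolonged or repeated excursions above the glass transition. Brief, routine retrieval from liquid nitrogen leaves a considerable margin, and nothing in the plan suggests that it would be exceeded.

Each lot's labelled potency should therefore represent its administered doses closely throughout the two years, provided they are given promptly after thawing. Any storage decline is likely to be smaller than the ordinary variation between vials and between runs of a T-cell assay. The five lots may differ from one another, but testing each separately accounts for that, and no correction for storage time is needed.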